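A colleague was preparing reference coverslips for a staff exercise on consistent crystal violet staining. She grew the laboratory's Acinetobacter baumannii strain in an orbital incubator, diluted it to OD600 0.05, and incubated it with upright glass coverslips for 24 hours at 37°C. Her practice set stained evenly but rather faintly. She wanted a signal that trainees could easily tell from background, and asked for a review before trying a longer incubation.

The orbital incubator is the telling detail. In this species, a shaken starter yields much less biofilm on glass at 24 hours than a stationary one, and adjusting the density does not remove that history. She should change the starter before changing the incubation time.

She should let a fresh colony grow in low-salt LB for about 24 hours at 37°C with no agitation, mix it at harvest, and dilute it directly to OD600 0.05. The coverslip stage can stay as it is. Every batch for the exercise should use the same vessel, volume and culture age, and the instructions should state that the starter is never put on a shaker.

How much darker her coverslips will be is uncertain. She can find out by preparing at least three independent cultures each way, matched in age and starting density, and dividing the blank-corrected static reading by the shaken one. She should also check that coverslips vary less than the staining differences she hopes to spot. Another species or a plastic surface would need its own check.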